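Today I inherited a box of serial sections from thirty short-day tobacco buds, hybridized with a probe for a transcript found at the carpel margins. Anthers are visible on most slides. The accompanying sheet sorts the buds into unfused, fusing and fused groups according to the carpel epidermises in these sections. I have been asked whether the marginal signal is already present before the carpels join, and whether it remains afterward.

My first thought is whether these groups are too coarse. Tobacco carpels stay open for days, and under short days the inner tapetum appears roughly two days before they fuse. That causes trouble when someone uses open carpels to assign an anther stage from the table. For such a question, I would score both organs separately and align them by pistil length or estimated age.

Here, though, the signal is in the carpels and the event of interest is their own fusion. It was scored directly, on the same sections, from the epidermises. Nothing is being inferred about one organ from another, and tips that merely touch have already been distinguished from joined ones. Whatever the anthers are doing, an unfused carpel is a valid observation from before fusion.

I will use the groups as supplied. I will check the signal against the negative control, score it at the margins of each bud, and report the proportion positive in each group with representative images. Each bud counts once, however many sections it provided.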